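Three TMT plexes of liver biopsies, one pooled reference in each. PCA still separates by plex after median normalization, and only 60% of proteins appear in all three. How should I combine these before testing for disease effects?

Use the pooled reference to correct each protein separately, an approach called internal reference scaling. Median normalization fixes loading, but plex effects are protein specific because each run samples different peptides at different intensities.

After loading normalization, take each protein's geometric mean across the three references, divide it by that plex's reference value, and multiply all channels in the plex by that factor. Log2 transform and repeat the PCA. Judge success from the biopsies, since the references now agree by construction.

Test in limma with disease, plex and relevant covariates in the model, excluding the reference channels and controlling the FDR. The plex term absorbs residual reference noise. Use removeBatchEffect only for plots. MSstatsTMT is a good alternative if you have PSM-level data. First check that disease groups are spread across plexes, because no correction can rescue complete confounding.

The 60% overlap is unsurprising with data-dependent acquisition. Search all plexes together so that protein groups are consistent, then test proteins found in at least two plexes with both groups represented. Don't impute an entirely missing plex, and use the complete proteins as a sensitivity check.

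If a few biopsies remain outliers, look at hemoglobin and albumin, since blood content varies considerably in liver samples.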